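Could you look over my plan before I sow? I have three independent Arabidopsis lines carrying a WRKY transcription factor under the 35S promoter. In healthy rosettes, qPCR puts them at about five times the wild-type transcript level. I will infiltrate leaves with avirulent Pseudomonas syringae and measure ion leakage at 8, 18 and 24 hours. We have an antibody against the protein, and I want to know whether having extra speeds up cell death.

Add expression measurements from the infiltrated leaves, with infected wild type as the comparison. Your fivefold figure describes healthy plants and could be too high or too low for the leaves you will assay. Within about a day of infiltration, 35S output may fall, hold steady or rise. Infection may also induce the native WRKY enough to erase your transcript advantage.

1. Grow wild type alongside at least two of the lines. Take an untreated baseline, then set up infected and mock leaves for every harvest.
2. Harvest at 8, 18 and 24 hours, dividing each leaf between leakage and expression assays. The 18-hour sample covers the 14 to 20 hour window when a decline may show. Keep the 8-hour sample too, because the onset is unknown.
3. Measure transcript and protein, since both synthesis and turnover can change. Make sure your primers and antibody detect native and transgenic products. Normalise to references shown to stay stable during infection, never to another 35S reporter.
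4. For each line and time, calculate retention = infected transgenic / mock transgenic. Then calculate overexpression = infected transgenic / infected wild type. Your conclusion rests on this second ratio.
5. If you add GUS staining, score midvein, secondary veins and mesophyll separately from 0 to 4, and compare treatments only within a tissue. Confirm by fluorometry or immunoblot, because saturated stain can conceal a drop.
6. If you want to discuss distant leaves, assay them separately.

Describe the lines as overexpressors only where and when you have verified it. Should leakage match wild type while the protein excess has disappeared, you cannot conclude that extra protein has no effect.

The evidence for a decline is thin, and labs get different results for unknown reasons, so let these measurements tell you how your construct behaves.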